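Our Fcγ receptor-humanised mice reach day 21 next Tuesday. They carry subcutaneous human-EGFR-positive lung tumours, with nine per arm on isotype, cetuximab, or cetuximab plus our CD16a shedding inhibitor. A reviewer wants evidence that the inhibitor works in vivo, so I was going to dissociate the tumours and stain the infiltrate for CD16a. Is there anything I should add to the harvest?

Staining the infiltrate is the natural plan, but tumour NK cells and macrophages can have reduced CD16a even with successful treatment, probably because more than cleavage governs its level there.

Take blood on Tuesday and build the figure around it. Using a non-competing CD16 clone, plot each mouse's CD16a⁺ percentage among live CD45⁺CD3⁻NK1.1⁺ cells. Show first that cetuximab reduces it compared with isotype, and then that your inhibitor prevents the reduction. Check both, since the pattern isn't widely established. If they hold, low tumour staining does not overturn your conclusion.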